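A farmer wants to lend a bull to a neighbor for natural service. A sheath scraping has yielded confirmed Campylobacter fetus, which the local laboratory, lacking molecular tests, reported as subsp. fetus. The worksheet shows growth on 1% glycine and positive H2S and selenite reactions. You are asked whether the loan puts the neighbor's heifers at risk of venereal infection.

**Does this worksheet justify the loan?**

No. Subsp. *venerealis* can tolerate 1.1% glycine, and its biovar intermedius shares both positive reactions, so venereal infection remains possible.

**What evidence would support the laboratory's identification?**

The isolate must grow clearly above 1.1%. Test several concentrations, such as 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, checking this provisional cutoff with genetically typed controls.

**What should the farmer do meanwhile?**

The farmer should keep the bull out of service. Even the improved test is presumptive, so breeding clearance needs genetic confirmation.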